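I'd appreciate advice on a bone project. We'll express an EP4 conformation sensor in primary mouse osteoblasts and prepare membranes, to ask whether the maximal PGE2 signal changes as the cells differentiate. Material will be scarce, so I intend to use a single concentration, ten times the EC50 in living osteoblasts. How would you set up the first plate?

Start by comparing your dose with a saturating one in both cells and membranes, matching buffer, albumin and instrument. Fragmenting HEK293-derived cells lowers PGE2 potency at EP4 roughly 25-fold, leaving such a dose well below maximum. Outcomes vary across labs, and whether osteoblasts behave likewise is an open question. If your dose gives about 90% of the saturated response in both, keep it. If membranes barely respond, examine raw baselines. If they respond but fall short, fit a membrane curve covering 0.3 to 1,000 times the living-cell EC50 and choose a plateau concentration.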